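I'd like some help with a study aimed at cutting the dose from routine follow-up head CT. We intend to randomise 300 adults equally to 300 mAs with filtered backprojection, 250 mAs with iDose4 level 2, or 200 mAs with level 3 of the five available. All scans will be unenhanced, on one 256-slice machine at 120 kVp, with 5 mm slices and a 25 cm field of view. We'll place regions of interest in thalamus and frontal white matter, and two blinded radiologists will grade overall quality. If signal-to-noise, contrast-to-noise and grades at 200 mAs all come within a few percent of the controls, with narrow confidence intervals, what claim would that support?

Let's begin with the dose. At fixed voltage and geometry, going from 300 to 200 mAs cuts it by a third and would raise noise by about 22% with filtered backprojection. A moderate iDose4 setting removes roughly a fifth of the noise, so landing near the controls is physically sensible.

Now, what do our measures assume? Signal-to-noise and contrast-to-noise became standard on filtered backprojection images, where a fixed kernel gives predictable sharpness and noise texture. Iterative images need not keep those properties, so could we be buying good numbers with blur? That matters most with aggressive settings and deep dose cuts. Here we have a hybrid method at its middle level making a modest correction, and it largely preserves conventional resolution and texture. Our images are also 5 mm thick, with pixels of roughly 0.5 mm on a standard matrix, and are read mainly for ventricular size, collections, haemorrhage and mass effect. Smoothing severe enough to compromise that work should soften sulci and grey-white boundaries or look waxy, and the radiologists' grades would be expected to fall. They hold steady, so substantial blur is unlikely.

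The measurements also assume that fairly uniform tissue represents what we care about. Thalamus and frontal white matter suit that purpose, and their small attenuation difference is a relevant test of brain contrast. They do not directly test a tiny bleed, a faint early infarct or the posterior fossa, which limits the scope of the claim without undermining the comparison.

We could therefore claim that, for routine unenhanced adult follow-up head CT on this scanner with these settings, 200 mAs with iDose4 level 3 preserves measured and radiologist-rated image quality at about 33% less dose than 300 mAs with filtered backprojection. That supports adopting it for this use, though equal sensitivity for subtle lesions would remain unmeasured.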